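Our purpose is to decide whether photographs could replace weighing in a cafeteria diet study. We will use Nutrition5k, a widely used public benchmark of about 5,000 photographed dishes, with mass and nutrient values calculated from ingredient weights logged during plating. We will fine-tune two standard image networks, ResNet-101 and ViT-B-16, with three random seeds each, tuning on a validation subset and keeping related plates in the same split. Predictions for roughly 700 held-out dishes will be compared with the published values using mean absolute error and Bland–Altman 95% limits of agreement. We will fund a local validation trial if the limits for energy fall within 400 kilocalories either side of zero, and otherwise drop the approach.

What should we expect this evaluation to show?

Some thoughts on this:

Limits of 400 kilocalories either side of zero require an error standard deviation below about 204, assuming little bias. Is that attainable? These dishes average a few hundred kilocalories, and although photographs conceal oil and depth, a standard deviation around 120 seems plausible. That would give limits near 235. Could leakage or training luck mislead? Related plates stay together, tuning uses separate data, and three seeds will expose instability, so neither concerns me. Errors will probably grow with portion size, but pooled limits are adequate for deciding on a trial.

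What about the logged weights? They supply the reference values, but they also carry any scale or entry mistake straight into the calories. A misplaced decimal can give an ordinary plate thousands of kilocalories, and a network that reads the photograph correctly is then charged with an enormous error.

Could so rare a mistake matter among 700 dishes? The allowable variance is about 41,600, and my assumed model error uses 14,400. Multiplying the remainder by 700 and taking the square root gives roughly 4,400 kilocalories. One label wrong by that much, or three wrong by about 2,500, would exhaust the margin. Yet the single mistake would add only six kilocalories to the mean absolute error. Both architectures and every seed would fail on the same plates, making the rejection look convincingly reproducible.

I expect most dishes to be predicted well within tolerance, with a real risk that a few impossible reference values push the limits past 400 and end a workable approach. I am sure of that sensitivity, though less sure that such records will land in this test split. Before training, I would screen ingredient masses against fixed plausibility rules and the photographs, correcting or excluding only demonstrable errors. I would then report limits against both the published and audited values, agreeing in advance that the audited result decides the funding.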